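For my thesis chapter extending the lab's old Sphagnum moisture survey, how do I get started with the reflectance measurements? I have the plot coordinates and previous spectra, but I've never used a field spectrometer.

Start by reconstructing the old protocol, because your measurements need to be comparable with it. Look in file headers, notebooks and theses for the instrument, field of view, height, reference panel, season and moisture method. Then ask an experienced user for an afternoon's training. Where the records are silent, I'd do this:

1. Get the original instrument if possible, and check that it covers the bands you need, usually around 970 and 1200 nm. Ask whether its mirrors or grating have changed, since different optics can offset 970 nm indices even with the same model and white panel. If you must substitute, measure the same moss, wet to dry, with both at once and correct to one scale. If the old setup is gone, confirm any apparent change since the survey with weighed moisture or water table records.

2. Practice on a tray of Sphagnum, scanning and weighing it as it dries. This teaches you the instrument and gives you a first moisture curve.

3. Work under clear skies within two hours of solar noon, once dew has gone. Warm up the instrument for about 30 minutes.

4. Optimize exposure over a clean, level white panel, then take dark and white references. Repeat every ten minutes and whenever the light changes. Rescanning the panel should give a flat line near 100%.

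5. Point straight down from a fixed height, wearing dark clothes and keeping your shadow clear. A 25 degree view from 50 cm sees a circle about 22 cm wide. Save five spectra per plot, each averaging about 25 scans, and never kink the fiber.

6. Photograph the footprint and record species, vascular plant cover and water table depth, since species differ in their moisture response.

7. After scanning, collect matching moss to a fixed depth just outside the permanent plot. Seal it without squeezing, weigh it, dry it at 60 to 70 °C to constant mass, and reweigh.

Pilot a few plots and overlay the old spectra that evening. Noise near 1400 and 1900 nm is normal outdoors. Bring a board to stand on, because your weight can push water into the patch you're measuring.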